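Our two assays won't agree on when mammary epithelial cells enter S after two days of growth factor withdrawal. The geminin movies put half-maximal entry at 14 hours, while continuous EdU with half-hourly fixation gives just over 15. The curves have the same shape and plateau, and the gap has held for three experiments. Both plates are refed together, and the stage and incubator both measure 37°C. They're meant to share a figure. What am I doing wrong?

Probably nothing. The two assays measure different events, and a reproducible gap of about an hour is plausible after growth factor withdrawal. The geminin reporter starts accumulating when APC/C-Cdh1 switches off, whereas EdU needs origins to have fired and enough DNA to have been made to detect. These events are close together in cycling cells but can separate in cells returning from quiescence. Matching shapes and plateaus are what you'd expect if the same cells pass through one step and then the other.

Put both curves on the same time axis without shifting either. Label them "geminin reporter positive" and "EdU positive", with cumulative percentage of cells on the y-axis, and reserve "S phase entry" for EdU. Calculate the half-maximal times for each experiment, then report the mean of the three paired differences with its spread. The legend could read: "Geminin reporter onset, marking APC/C-Cdh1 inactivation, preceded detectable EdU incorporation by approximately one hour."

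I wouldn't present that hour as the exact biological delay, because fluorescent protein maturation and both detection thresholds affect its size.

That is enough for the figure. If you want to make a claim about the lag itself, or a reviewer asks, measure both in the same cells:

1. Film a release with EdU present at your usual concentration, which removes any difference between plates.
2. Fix at about 15 hours, immediately after the last frame, and match the stained nuclei to their tracks. Take geminin values from the movie, since copper click chemistry can quench fluorescent proteins.
3. Plot the EdU-positive fraction against time since geminin onset. A real lag will leave the most recent cells negative, with about half positive at one hour. If the gap disappears, look for a plate difference such as density or substrate.

If you later use geminin to time a drug addition or select early S cells after starvation, allow for this lag, because newly positive cells may not be replicating yet.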